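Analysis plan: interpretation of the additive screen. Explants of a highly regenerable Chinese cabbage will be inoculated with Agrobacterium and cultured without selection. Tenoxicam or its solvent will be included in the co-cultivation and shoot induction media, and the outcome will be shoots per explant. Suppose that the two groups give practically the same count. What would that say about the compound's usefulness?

Before rejecting tenoxicam, we will test it at germination, giving donor seed 50 µM for 4–5 days and none thereafter. Equal counts in the planned screen would speak only to later dosing. In accession L68 inoculated with GV3101, that dose gives no gain during co-cultivation or shoot induction, yet gives about 40% more shoots when supplied at germination. Other material may differ, so we will include a solvent control and trace total and transgenic shoots to their explants. We will retain the treatment if it increases independent transgenic shoots.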